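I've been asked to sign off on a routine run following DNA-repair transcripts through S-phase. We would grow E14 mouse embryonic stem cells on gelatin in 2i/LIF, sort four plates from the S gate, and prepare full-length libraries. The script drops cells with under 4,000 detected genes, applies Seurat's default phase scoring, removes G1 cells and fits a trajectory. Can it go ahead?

One exclusion rests on a category that needs no supporting signal. Whenever a method defines a group by the absence of features learned somewhere else, deleting that group also deletes everything in which those features work badly.

Here the features are human tumor genes, and two negative scores suffice for G1. Probably because the species or cell type differs, more than half of genuine S-phase cells like ours get that label, well over the quarter I'd expect from scores balanced around zero. The survivors would be early S, labelled S, and late S, labelled G2/M. We'd lose the middle of the trajectory and probably blame the sort.

I'll remove the G1 filter before approving anything. Another line's progression markers are unlikely to serve, so we need our own, anchored to replication. We'll add G1 controls, hold back each cell's chromatin on carboxylic acid magnetic beads, and make RNA libraries from the supernatant. From the amplified DNA we'll calculate the percentage of 40–80 kb bins replicated, retain cells at 10–90%, and build the trajectory from genes whose expression follows that value.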